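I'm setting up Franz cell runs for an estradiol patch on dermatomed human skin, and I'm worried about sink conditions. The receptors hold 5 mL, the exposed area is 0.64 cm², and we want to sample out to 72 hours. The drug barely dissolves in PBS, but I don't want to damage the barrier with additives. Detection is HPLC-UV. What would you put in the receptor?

I'd use PBS at pH 7.4 with 2% w/v hydroxypropyl-β-cyclodextrin. It solubilizes estradiol well, has little effect on the barrier and barely absorbs UV. Add 0.02% sodium azide against microbial growth, degas, and keep the skin at 32 °C.

Measure estradiol solubility in that medium first, and stay below 10% of saturation. Replacing 1 mL at 4, 8 and 12 hours, then every 12 hours, is a reasonable start. If you approach the limit, replace more or use 5% cyclodextrin.

Make standards in receptor medium. Early samples may need detection near 205 nm rather than 280 nm, so check that azide and skin extractables separate from estradiol.

If cyclodextrin is unavailable, try 0.1 to 0.2% Oleth-20, confirming solubility and checking skin electrical resistance before and after a 72-hour blank run.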